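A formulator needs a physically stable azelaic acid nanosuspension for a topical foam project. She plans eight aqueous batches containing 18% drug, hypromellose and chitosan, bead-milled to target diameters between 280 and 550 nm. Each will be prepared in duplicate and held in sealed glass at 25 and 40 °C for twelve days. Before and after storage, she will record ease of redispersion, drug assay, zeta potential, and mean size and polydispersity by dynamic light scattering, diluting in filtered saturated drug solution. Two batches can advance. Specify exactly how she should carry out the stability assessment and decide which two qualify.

The question is whether these measurements would reveal a failing batch. Dissolution during dilution is handled by the saturated diluent, provided it is saturated at the measurement temperature. Settling and caking are covered by redispersion, and chemical loss by assay. Twelve days is short, but reasonable for ranking candidates.

Crystal growth worries me more. Azelaic acid dissolves at roughly two grams per litre at room temperature, which is high for a nanosuspension, and its solubility rises steeply with warming. That favours ripening during storage and recrystallisation on cooling from 40 °C. At 18% loading, there is plenty of material to feed large crystals.

Would light scattering catch them? Crystals tens of microns long can settle out of the beam or be missed in a tiny diluted aliquot, while the remaining fines still give an acceptable mean and polydispersity. Assay would be unchanged, the sediment might redisperse easily, and zeta potential says little about growth. All her readings could therefore pass a batch that would feel gritty or block a foam valve. I consider that a substantial risk, though not a certainty, and it calls for looking directly.

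She should keep the planned design and add polarised light microscopy of undiluted suspension on days zero and twelve. After equal equilibration at room temperature and a fixed number of inversions, without sonication or filtration, she should examine three mounts per vial, including one from the bottom, and photograph ten fields each at fixed magnification.

I would reject any batch showing new or growing crystals above about 10 microns in either duplicate at either temperature. Survivors should redisperse fully, assay within 95 to 105% of initial, change less than about 20% in size and keep polydispersity below about 0.3, with these limits fixed beforehand. She should advance the two with the fewest micron-sized crystals, breaking ties by size drift. If fewer than two pass, she should reformulate.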